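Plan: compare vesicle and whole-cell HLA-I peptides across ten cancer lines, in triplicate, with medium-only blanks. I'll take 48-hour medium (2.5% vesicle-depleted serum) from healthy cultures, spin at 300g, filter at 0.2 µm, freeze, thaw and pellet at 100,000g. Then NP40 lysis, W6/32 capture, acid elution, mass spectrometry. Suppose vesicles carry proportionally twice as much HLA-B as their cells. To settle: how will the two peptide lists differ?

W6/32 captures assembled HLA-A, -B and -C, so each peptide list reflects the mix of loaded molecules in the sample. Vesicles acquire these from plasma and endosomal membranes, after loading from the same peptide pool that supplies the cell.

Could ER fragments pass the filter and contribute? Some could, but healthy cultures release little debris, and cells are removed before freezing, so thawing cannot rupture them into the sample. Any remaining fragments would carry broadly cellular HLA and slightly dilute the difference. They would not plausibly create a twofold HLA-B enrichment, so the comparison stands.

The lists should overlap extensively, with similar lengths, mostly nine residues, and the same motifs for each allele. The vesicle list will probably be shorter because there is less material, and will be shifted towards peptides with each line's HLA-B anchors, at the expense of HLA-A and -C combined. HLA-B's share of peptide signal should roughly double. Its share of distinct identifications should also rise, though not necessarily twofold, and vesicle-only identifications should be disproportionately HLA-B ligands.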